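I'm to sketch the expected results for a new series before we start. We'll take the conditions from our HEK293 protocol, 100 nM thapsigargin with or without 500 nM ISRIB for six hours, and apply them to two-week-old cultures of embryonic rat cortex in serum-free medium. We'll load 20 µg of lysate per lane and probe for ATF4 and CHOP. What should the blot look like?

Any prediction I make from our own experience carries a drug's whole profile from one kind of cell to another. Yet sharing a target doesn't oblige two cells to share every consequence of hitting it. Each output has its own sensitivity, and one can be reversed while another holds.

Our HEK293 experience would have me draw a faint ATF4 band with ISRIB, then call the experiment a failure if it came out dark. General reasoning can't tell me which output might hold, but there is a specific observation for cortical neurons: ISRIB can leave ATF4 nearly intact while partly restoring protein synthesis. It has no established mechanism, the evidence is thin, and other labs get mixed results.

So I'll provisionally draw a nearly full ATF4 band, with CHOP maintained, and note that this blot alone can't tell us whether ISRIB worked. To test the prediction, I'll add a lane with thapsigargin and 2 µM GSK2606414, where PERK inhibition should weaken both bands, and run HEK293 cells alongside to verify our stock. Co-staining ATF4 and MAP2 should show ISRIB suppressing ATF4 in non-neuronal nuclei, with only a slight drop in neurons.

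I also need a translation panel. At five hours, I'll give 50 µM homopropargylglycine for 30 minutes in methionine-free medium, with a cycloheximide control, and image neurons after click labelling. Partial recovery there, beside a dark ATF4 band, would mean that ISRIB is active but selective.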